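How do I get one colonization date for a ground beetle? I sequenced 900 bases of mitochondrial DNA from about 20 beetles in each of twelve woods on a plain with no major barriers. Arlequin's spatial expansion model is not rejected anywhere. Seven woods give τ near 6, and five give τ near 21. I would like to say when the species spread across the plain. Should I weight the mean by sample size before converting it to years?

Any mean could give you a date at which nothing happened. The model allows a peak at zero and just one expansion peak. Faced with two nonzero peaks, it tends to follow the dominant one and can still pass. Your woods may share one history and differ only in which peak happens to dominate.

1. Overlay observed and fitted mismatch curves for every polymorphic wood with at least ten sequences. Note which peak τ follows and which it misses.

2. Pool the woods, even if they are differentiated, since each can lose a peak by chance. Structure also creates pooled peaks, so check that they recur within woods. One consistent, well-fitted peak would justify τ and its bootstrap interval, but your two groups call for simulation.

3. Simulate both one and two expansions in SPLATCHE, which may need modifying. For two, fill a grid, then seed an empty one with about 50 founders. Start with 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2. Adjust for your beetle, set times from the peaks, and match your sample sizes.

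4. Compare your data with the mean and 95% envelope of 1,000 replicates. Check that individual replicates vary as your woods do. Do not demand significant Tajima's D or Fu's Fs, since both can miss double expansions.

5. Date each supported peak as years = mode × g/(2μL), where g is generation time in years, μ is the rate per site per generation, and L is 900. Give ranges across woods and plausible rates.

Call any two-expansion dates provisional, because the approach has had little testing and relies on visual agreement with tuned simulations. Secondary contact or old subdivision could give similar peaks, which would then date lineage divergence. Map haplotype clusters for contact zones and check nuclear markers.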